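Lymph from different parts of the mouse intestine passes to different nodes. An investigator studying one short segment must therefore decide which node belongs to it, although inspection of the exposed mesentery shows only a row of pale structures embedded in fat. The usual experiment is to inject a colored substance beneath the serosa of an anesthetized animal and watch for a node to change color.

Inject 10 µl of black Chinese calligraphy ink, which remains localized while marking the draining node within seconds. Other black tracers are not equivalent: India ink and graphite form deposits without visible drainage. Evans blue and Chicago blue at 2% do drain, but their spread exaggerates the segment's territory. Because this guidance is qualitative and based on one brand per ink, check each bottle in the ileum. Require a compact deposit and a darkened lymphatic and node within one minute, and change the ink if well-placed injections fail to drain.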